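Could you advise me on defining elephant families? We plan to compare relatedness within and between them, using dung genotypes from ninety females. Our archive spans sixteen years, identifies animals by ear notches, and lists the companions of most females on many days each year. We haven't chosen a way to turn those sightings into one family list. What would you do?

The awkward part is getting a single list out of so long a period. The obvious method joins any animals repeatedly seen together, but it counts evidence for a bond and never evidence against one. As years pass, sets that are merging, or that meet only intermittently, become indistinguishable from lifelong companions.

Your archive could thus turn two families into one. If they are unrelated, within-family relatedness would fall, and you would underrate kinship. The warning comes from limited sperm whale evidence, so treat it as something to test in elephants. Removing single bridging links is an inadequate test, because the two sets may be joined through many females.

Draw up provisional families from repeated sightings, without looking at genotypes, and then examine each year separately. For every pair, calculate 2x/(a+b), where x is days together and a and b are the days each was identified. Divide each yearly network by modularity, taking values above about 0.3 as a hint of subdivision, and tabulate the subsets' days together and apart.

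Where separation gives way to lasting, nearly constant company, list the original families and note when they merged. Where company comes and goes, keep one family with labelled subgroups. No validated cutoff divides these patterns, so run the relatedness comparison both pooled and split.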